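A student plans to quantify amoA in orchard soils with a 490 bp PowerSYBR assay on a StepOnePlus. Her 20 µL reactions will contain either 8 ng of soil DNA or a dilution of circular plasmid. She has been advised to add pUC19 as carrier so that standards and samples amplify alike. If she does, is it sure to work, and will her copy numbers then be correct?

Question 1. What can she count on carrier to do?

She can expect it to largely close the efficiency gap. Without it, the plasmid wells in this assay amplify less efficiently than the soil wells because they contain so little total DNA. The gap can reach about 25 percentage points behind an acceptable standard-curve slope, and it compounds over the cycles to inflate the soil estimates. Carrier raises the efficiency of the DNA-poor wells and barely changes that of the DNA-rich ones.

Question 2. Does that guarantee correct copy numbers?

No. The overestimate becomes smaller, but DNA-rich samples can still read about threefold high against a circular plasmid. That size has not been replicated, so it is not a correction factor to divide by. Linearizing the standard is the first thing to try for the remainder, although whether it removes it is untested. Adding more carrier is no solution, since doses above 0.1 ng/µL give artifactual efficiencies above 100%.

Question 3. What exactly should she do?

First, she makes sure that her primers do not match pUC19. Next, she works out the dose from the final reaction volume: 0.05 ng/µL × 20 µL is 1 ng per well. For 80 reactions, she adds 16 µL of a 5 ng/µL stock to the master mix and leaves out 16 µL of water. She dispenses this mix into all wells, including standards and blanks, then adds the templates and runs her usual program.

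To judge agreement, she exports the fluorescence data without baseline subtraction, fits each curve in LinRegPCR, and compares the efficiencies of standards and soils instead of relying on the slope alone. She should expect them to be close. She then reads the orchard samples from the carrier-containing curve and reports them as copies measured against a circular plasmid standard.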